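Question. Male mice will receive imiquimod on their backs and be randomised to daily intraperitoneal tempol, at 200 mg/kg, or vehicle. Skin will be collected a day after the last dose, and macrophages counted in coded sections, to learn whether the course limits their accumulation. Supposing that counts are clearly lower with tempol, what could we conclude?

Model answer. A short-acting treatment is assessed at one late endpoint, which can conceal a response that has already subsided. Monkey blood cells, for instance, can look unresponsive if their brief burst of interferon escapes before secretion is blocked for staining.

That error requires a readout that resets during the wait. Skin 3-nitrotyrosine does so, falling within 30 minutes of tempol and rebounding by 24 hours, which is why that blot needs skin taken about half an hour after dosing.

Here the readout is macrophage accumulation, which daily tempol reduces in this model despite the chemical rebound. The usual endpoint suits that question, and a difference seen there has plainly survived the wait. We could conclude that the regimen reduces macrophage accumulation, although the counts don't identify the mechanism. Collect as planned, and compare the groups with each mouse as one replicate.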